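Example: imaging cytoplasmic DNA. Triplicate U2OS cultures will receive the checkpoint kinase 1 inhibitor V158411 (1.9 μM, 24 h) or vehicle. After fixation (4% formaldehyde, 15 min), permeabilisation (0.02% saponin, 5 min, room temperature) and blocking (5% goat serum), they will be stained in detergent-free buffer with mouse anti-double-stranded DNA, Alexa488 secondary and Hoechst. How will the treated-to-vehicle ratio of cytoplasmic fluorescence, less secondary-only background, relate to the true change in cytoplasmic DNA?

If this gave a wrong ratio despite clean secondary-only wells, I would look first at what the primary antibody could reach. Nuclear DNA is so abundant that opening the nuclear envelope could spill fluorescence into your cytoplasmic mask. However, saponin acts on cholesterol, which is plentiful in the plasma membrane and scarce in the nuclear envelope and inner mitochondrial membrane. Five minutes at 0.02% is mild, and detergent-free staining limits further exposure. Widespread nuclear access is therefore unlikely, and it would show up as bright Alexa488 nuclei. Some mitotic or badly damaged treated cells will have exposed chromatin, but you can identify and exclude them using Hoechst.

The opposite worry is that the plasma membrane closes once saponin is washed out. Permeabilisation can be partly reversible, but formaldehyde-fixed cells cannot actively repair their membranes, and useful access should remain. A similar loss of efficiency in both groups would largely cancel in the ratio.

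Finally, secondary-only subtraction leaves any nonspecific primary binding or accessible mitochondrial DNA. A shared baseline pulls the ratio towards one, although it would have to dominate the vehicle signal to hide a substantial increase.

Your ratio should therefore track the true change in cytoplasmic DNA in direction and approximate size, probably with some understatement, and the protocol can stand. Measure integrated signal per cell outside a slightly expanded nuclear mask, since treatment may change cell size, and report it as relative antibody-accessible DNA. A DNase-treated well would show how much nonspecific background remains.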